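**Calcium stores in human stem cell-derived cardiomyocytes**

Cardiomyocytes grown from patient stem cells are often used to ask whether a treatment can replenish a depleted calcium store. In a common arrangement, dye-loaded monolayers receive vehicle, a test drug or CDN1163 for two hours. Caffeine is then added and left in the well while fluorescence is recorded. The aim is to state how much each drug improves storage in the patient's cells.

These traces arise because caffeine holds RyR2 channels open. Stored Ca²⁺ floods the cytosol to produce the peak, then leaves mainly through the Na⁺/Ca²⁺ exchanger. A fuller store should thus give a taller signal with little change in decay.

It is tempting to define the CDN1163 response as complete rescue. In mouse HL-1 cells, however, this compound also slows decay, by tenfold or more at high doses, which SERCA activation need not do. Lingering Ca²⁺ enlarges the area and may raise the peak, making cleaner drugs look weak. The exchanger's role is unconfirmed, and human cells may differ, so first record a CDN1163 dose series for two to three minutes per well.

For every well, subtract baseline from peak to obtain ΔF, and report 100 × ΔF / mean vehicle ΔF for the same line and plate. Also measure the time from the peak to baseline + ΔF/2. A larger amplitude with vehicle-like timing supports improved storage, whereas marked slowing leaves that dose confounded.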